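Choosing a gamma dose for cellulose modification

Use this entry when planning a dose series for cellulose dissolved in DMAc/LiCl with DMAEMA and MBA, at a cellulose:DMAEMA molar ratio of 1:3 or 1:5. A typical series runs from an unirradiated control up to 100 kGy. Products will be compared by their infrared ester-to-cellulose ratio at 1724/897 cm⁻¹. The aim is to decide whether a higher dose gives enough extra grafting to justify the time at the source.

1. **Remove the microgel from every sample before adding water.** Dilute the mixture fivefold with DMAc/LiCl, centrifuge at 1,448 × g for 10 minutes, and run the supernatant through a 10–16 µm sinter. With or without irradiation, these mixtures contain free PDMAEMA particles around 30 µm in diameter, which give most of the polymer's infrared signal. Once they are precipitated with the cellulose, even five days of washing will leave the ratio about ten to twenty times the separated value.

2. **Precipitate each filtrate in water, then wash and dry it.** Use one schedule throughout so that differences in handling do not pass for effects of dose.

3. **Take a spectrum of the washed, dried pellet.** Expect PDMAEMA without detectable cellulose. If cellulose bands do appear, report the pellet too, because the filtrate then represents only part of the cellulose.

4. **Compare doses using the separated samples.** Divide each ratio by that of the separated, unirradiated control. The particles distort the dose response as well as the absolute reading, so their contribution does not cancel. Expect 100 kGy to more than double an unseparated ratio while adding less than half to a separated one. Direct precipitates are suitable only for comparing total PDMAEMA.

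5. **Run a carry-over blank.** Polymerize DMAEMA/MBA alone, blend it with cellulose solution, and process it identically. The signal that survives filtration may be grafted polymer, but very small gel fragments or entangled chains would look the same. The blank estimates how much unattached material gets through.

6. **Calibrate before quoting a mass percentage.** Use known cellulose/PDMAEMA blends, because the raw ratio is only a relative index.

7. **Make the choice.** Set the gain in separated ratio against the blank and the scatter between replicate batches. Among the doses that read clearly above the blank, book the lowest one whose separated ratio is indistinguishable from the best.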